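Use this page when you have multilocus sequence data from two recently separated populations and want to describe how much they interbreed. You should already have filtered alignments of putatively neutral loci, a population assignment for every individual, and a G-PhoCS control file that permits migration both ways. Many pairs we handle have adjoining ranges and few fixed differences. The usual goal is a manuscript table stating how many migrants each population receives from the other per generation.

1. Start three or more independent chains, each with its own seed. When exchange exceeds about one effective migrant per generation, reruns can differ in both rate and direction. The probable reason is that almost freely interbreeding populations preserve little evidence of where lineages came from. Good mixing within one chain does not rule this out.

2. Convert each chain's output using Nm(A to B) = M(A to B) × θ(B) / 4. Here M is the mutation-scaled migration rate and θ(B) is the recipient's mutation-scaled size. This shows whether you are in the unstable range.

3. Compare the chains. If either direction is above about 1, flag both values, because either could be exaggerated and their order could reverse. Never merge conflicting chains. No established correction factor exists.

4. Test any directional claim on simulated sequences with your population sizes, divergence time and sampling. Cover one-way and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10, and analyse each in replicate with your production settings. Look for missed true directions and spurious asymmetry. The threshold is approximate and has been examined under few conditions, so this checks whether it holds for your design.

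5. Put every run in the table so readers can see the spread. If you use the highest Nm as a single summary, label it a maximum, because it leans upward.

6. Seek separate evidence of high gene flow, such as near-zero FST, f4 tests, ancestry tracts or site-frequency-spectrum models. These do not depend on where a chain settled.

7. Match the wording to the evidence. Above the threshold, unless replicates and simulations both justify more, write: "Gene flow was high (Nm > 1), and its exact rate and direction were not resolved." Below it, report estimates that agree across runs with their directions and credible intervals.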